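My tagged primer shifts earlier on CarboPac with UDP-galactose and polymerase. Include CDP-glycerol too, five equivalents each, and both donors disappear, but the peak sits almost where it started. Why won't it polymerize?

It probably is polymerizing, since both donors are being used. Retention is a poor guide to length here: galactose moves your peak earlier, while glycerol phosphate moves it later. I'd consider these explanations, in order:

- The shifts largely cancel, leaving short products near the primer. Five equivalents allows only about five repeats on average, and chains that short can barely move, even on a shallower gradient. Try 100 equivalents overnight and look for late-eluting polymer.
- The enzyme spends the donors on a few long chains, leaving most primer untouched. Extend the gradient to about 1 M salt and look for a low, late hump. More donor should make this easier to see.
- The donors are being hydrolysed, or used to make untagged chains. Incubate both with and without enzyme, omitting primer. If they vanish without enzyme, use fresh stocks and magnesium near neutral pH, as CDP-glycerol dislikes alkali. If loss requires enzyme, use less enzyme and more primer.

The best first check is to run primer, the galactose-only reaction, a no-primer control and both donor ratios on a 25% polyacrylamide gel. Image the tag, then stain with Alcian blue and silver to catch untagged polymer. A tagged ladder or smear distinct from the controls means it is polymerizing.

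You can also co-inject your product with starting primer. A shoulder or second peak means it has been modified, but a single peak doesn't rule that out. Negative-mode MALDI of the collected, desalted peak will tell you how much has been added.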